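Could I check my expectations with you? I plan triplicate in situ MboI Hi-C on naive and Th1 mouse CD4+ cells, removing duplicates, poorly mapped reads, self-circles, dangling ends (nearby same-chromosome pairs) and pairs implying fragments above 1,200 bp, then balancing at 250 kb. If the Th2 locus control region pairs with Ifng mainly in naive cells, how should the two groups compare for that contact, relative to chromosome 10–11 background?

Ifng is on chromosome 10 and the Th2 locus control region is on 11, so the evidence will be read pairs with one end on each. Could your filters throw those away? Self-circles and dangling ends are defined by both ends mapping close together on one chromosome, so a 10–11 pair cannot qualify. The 1,200 bp limit concerns the sequenced molecule, inferred from each read's distance to its restriction site, and has nothing to do with how far apart the loci are. MboI cuts every few hundred bases, so genuine junctions will mostly pass. Duplicate and mapping filters remove some reads, but they act on the same sequences in both cell types. The filtering therefore won't hide this contact or create a difference.

Balancing then evens out coverage between bins while preserving enrichment between a particular pair. Dividing by each sample's own chromosome 10–11 background accounts for differences in depth and overall interchromosomal ligation. Individual background pixels will have few counts, so I'd compare the three replicates and also view them pooled. The size of the enrichment will depend on how many cells have the loci paired.

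If the pairing is mainly a feature of naive cells, they should show the higher contact relative to background, as a local peak where the Ifng and Th2 bins meet. In Th1 cells, that peak should be weaker or fall to about background.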